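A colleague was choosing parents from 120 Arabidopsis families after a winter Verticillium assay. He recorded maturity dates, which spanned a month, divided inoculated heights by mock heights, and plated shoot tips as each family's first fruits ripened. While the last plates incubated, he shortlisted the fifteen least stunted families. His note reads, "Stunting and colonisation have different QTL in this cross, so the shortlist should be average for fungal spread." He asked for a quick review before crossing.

The height ratio and stage-matched sampling are sound, but the prediction skips a step. With maturity spread over a month, both traits may be associated with development time, and distinct QTL do not exclude that route.

Slower families can suffer greater stunting while being less colonised. Where that holds, expect relative height and colonisation to correlate at around +0.3. His shortlist would lean towards fast families that look well and carry more fungus.

Once the plates are scored, he should correlate mock days to maturity with relative height, calling the result x, and with colonisation, calling it y. The product xy replaces zero as his expectation. These must be his own estimates, since the direction is not well established across crosses. With r as the observed correlation between the traits, (r − xy) / √[(1 − x²)(1 − y²)] shows what remains beyond development, and resampling families supplies an interval.

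Crossing should wait until he has ranked families on each trait separately. He should also repeat the assay in summer with common reference lines, because winter stunting ranks may not hold.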